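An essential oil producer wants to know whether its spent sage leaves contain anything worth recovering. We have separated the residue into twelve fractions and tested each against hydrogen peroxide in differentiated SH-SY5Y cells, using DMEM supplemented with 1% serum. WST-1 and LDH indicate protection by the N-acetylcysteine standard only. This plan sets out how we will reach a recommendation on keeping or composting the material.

A quick recommendation to compost would mistake failure in one medium for an absence of useful activity. Sage contains carnosic acid, whose protection can be missed in low-serum DMEM yet appear in Neurobasal-based medium without pretreatment. Our standard offers no reassurance, because it succeeds in both.

**Data to collect**

1. Prepare cultures with six days of 10 µM retinoic acid.
2. Make the essential change on the day before exposure by feeding them phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 and antibiotics, omitting serum. Maintain sister cultures in high-glucose DMEM with 1% serum. Test scarce fractions in Neurobasal first.
3. Build a peroxide curve for each medium and include doses producing comparable damage. Otherwise, heavier injury in Neurobasal could make fractions look better simply by leaving more to rescue.
4. Establish each fraction's tolerated range in both media, repeating this if undifferentiated cells are used.
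5. Apply fractions with peroxide for 24 hours in a tight concentration series, since useful and toxic doses may lie close together. Run 1 mM N-acetylcysteine and 5 µM pure carnosic acid alongside.
6. Record WST-1 and LDH, including wells without cells, because colored or reducing extracts can distort readings.

**Estimation**

Using each medium's own controls, calculate 100 × (fraction with peroxide − peroxide alone) / (vehicle − peroxide alone) and its confidence interval. Claim a medium difference only if the fraction-by-medium interaction supports it.

**Recommendation**

Label the existing results "no protection detected in this medium at this injury level." Set a fraction aside only after it also fails in Neurobasal while pure carnosic acid works. If that reference fails, examine its stock and the peroxide damage first.

The medium effect has narrow support and no established cause, and it may not extend to mixtures. Neurobasal will not necessarily expose every active ingredient, and a hit establishes nothing about other insults or animals.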